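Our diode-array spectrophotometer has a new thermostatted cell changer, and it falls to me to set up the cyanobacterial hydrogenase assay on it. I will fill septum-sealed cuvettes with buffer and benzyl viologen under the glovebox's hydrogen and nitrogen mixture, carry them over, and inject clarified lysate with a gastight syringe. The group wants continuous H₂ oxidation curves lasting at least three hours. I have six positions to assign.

Good seals will only keep air out. The lysate itself may still give up within the first hour, whatever vessel holds it. Before anything leaves the box, I should exchange it into anoxic phosphate buffer on a desalting column, check protein, and make it 0.5 mg/mL with 2.5 mM newly prepared reduced glutathione. I can hope for about twice the top speed and useful activity past two hours, though I have to verify that in cuvettes.

That settles my six positions. Three will hold plain lysate, desalted lysate, and desalted lysate with thiol. The others will hold thiol alone, hydrogenase-free extract, and hydrogenase-free extract with prereduced dye to reveal bleaching.

I will inject 100 µL into 1 mL at 30°C, for a final 1 mM viologen, and watch 545 nm. The syringe needs an anoxic rinse, because moments in air can cost most of the activity. A centimeter light path may require less protein, so I will calibrate these cuvettes using titanium(III) citrate-reduced dye. Then I can compare the first, fastest and 120–150 minute half-hour windows.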